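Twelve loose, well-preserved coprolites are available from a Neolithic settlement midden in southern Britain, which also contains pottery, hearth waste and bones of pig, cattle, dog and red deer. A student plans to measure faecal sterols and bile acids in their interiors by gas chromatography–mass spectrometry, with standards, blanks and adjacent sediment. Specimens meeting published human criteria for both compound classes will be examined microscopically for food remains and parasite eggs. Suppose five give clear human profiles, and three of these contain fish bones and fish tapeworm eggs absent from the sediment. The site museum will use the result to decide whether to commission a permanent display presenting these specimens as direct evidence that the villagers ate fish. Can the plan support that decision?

Let's start with whether the fish could have come from the midden itself. The student is sampling interiors, and the adjacent sediment lacks both bones and eggs, so it's reasonable to say they passed through a gut. Standards, blanks and sediment chemistry likewise cover contamination of the lipids.

So whose gut was it? Cattle and deer have different sterol patterns, and pigs have distinctive bile acids, which is why using both classes helps. Dogs normally make little coprostanol, so they look excluded too. But hold on, village dogs can eat human faeces, and the coprostanol they swallow can pass into their own droppings. Would bile acids catch that? Not reliably, because dogs also excrete deoxycholic and lithocholic acids, and they'd be swallowing the human ones as well. One meal could compromise both tests.

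Is that a serious possibility here? There are dog bones in the midden, and these specimens are loose, with no burial to tie them to a person. Dog droppings also preserve particularly well when a bony diet supplies calcium phosphate, so choosing well-preserved pieces may favour them.

Perhaps the tapeworm rescues it? No, dogs host fish tapeworm too. A dog that scavenged raw fish and human faeces could produce every result described. You might argue that it probably got the fish from people, but that's indirect evidence, and the display promises direct evidence. Having three specimens doesn't settle it either, since dogs at one settlement would share habits.

We need something that identifies the producer separately, then. I'd send the three fish-bearing specimens for authenticated ancient host DNA analysis, comparing human and dog contributions, since a scavenging dog could carry some human DNA too. The present plan can't support the commission alone, and the museum should make that claim only if at least one of the three comes back convincingly human.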